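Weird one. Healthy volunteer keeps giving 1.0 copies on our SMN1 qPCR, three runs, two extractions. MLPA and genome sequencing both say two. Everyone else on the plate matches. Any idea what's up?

My best bet is a rare variant under a primer or the probe on one SMN1 copy. That allele drops out, giving a reproducible 1.0 in just this person, while MLPA and sequencing still count both.

The quickest check is to open the genome reads and look across your oligo sites for a heterozygous variant, especially near a primer's 3' end or within the probe. Look at the SMN2 alignments too, and include reads with low mapping quality, since reads can land on either paralogue. If they're ambiguous, Sanger sequence the region using outside primers, ideally from an SMN1-specific long-range product.

If those sites are clean, check the reference locus in the same genome data. Extra copies there would lower the result, although three would give about 1.3 and it takes four to give 1.0. Repeating with a different reference gene settles that. If both loci look normal, confirm that the qPCR and the other tests used the same person's material, since two extractions from one mislabelled tube would agree.

For a binding site variant, move the affected oligo or accommodate both alleles, keeping the exon 7 c.840 discrimination from SMN2. Meanwhile, record two copies on the strength of the other methods, and keep confirming one-copy results by MLPA, because this is how false carrier calls arise.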